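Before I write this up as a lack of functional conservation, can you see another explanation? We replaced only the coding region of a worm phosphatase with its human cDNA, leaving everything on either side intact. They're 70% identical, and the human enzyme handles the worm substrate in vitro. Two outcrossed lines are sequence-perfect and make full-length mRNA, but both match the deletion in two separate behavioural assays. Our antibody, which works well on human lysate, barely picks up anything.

Yes, the likeliest explanation is that your design makes too little human protein, so conservation hasn't really been tested. A human cDNA between the native promoter and 3' UTR can make full-length mRNA yet behave like a null, even when the protein can substitute at single copy in another layout. Your faint blot points the same way.

1. The cDNA may be poorly expressed in this layout. Unless native 3' UTR regulation is essential, I'd rebuild as native promoter, GFP::T2A, human cDNA and unc-54 3' UTR, leaving the selection cassette downstream. Use the whole layout, since it's unclear which part matters, and confirm rescue, since it may not suit every gene. Human codon usage and the absence of introns can also reduce output in worms, so consider recoding it for C. elegans and adding about three short introns, with one near the start.
2. The replacement may have removed regulatory elements. Intact flanks don't preserve intronic enhancers, so the transcript could be scarce or missing from the relevant neurons. Look for large or conserved introns, especially the first, and restore them.
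3. The protein may be unstable, perhaps because it binds a worm regulatory subunit poorly. Try growth at 15°C or, if it has an obligate partner, coexpress the human one.

I'd start with RT-qPCR against the native transcript in N2, using primers in a shared UTR. Low mRNA points towards intron loss or transcript instability, while normal levels suggest poor translation or protein turnover. The blot alone can mislead, because a protein confined to a few neurons may be barely detectable in whole worms even at its proper level. Putting the same tag on the human and worm proteins gives a fair comparison, and a fluorescent one also shows which cells express them.

The quickest functional test is to inject an optimized, intron-containing human construct with the unc-54 3' UTR into the deletion, under a promoter active in the relevant cells, and score three array lines alongside a worm cDNA control. Rescue would show that the human enzyme can do the job, and justify rebuilding the knock-in. When you rebuild, also knock in the intronless worm cDNA between the native flanks, since its failure would implicate the original design.

I would only argue for divergence if the human protein reaches comparable levels in the right cells and still fails. For now, your data show that this allele doesn't rescue and yields little detectable protein.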